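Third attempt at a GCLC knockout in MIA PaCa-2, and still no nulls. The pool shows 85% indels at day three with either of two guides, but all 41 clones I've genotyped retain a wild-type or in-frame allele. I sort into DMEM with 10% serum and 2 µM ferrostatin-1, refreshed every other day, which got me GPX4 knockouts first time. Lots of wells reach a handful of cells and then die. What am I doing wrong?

Most likely you are making nulls and losing them because ferrostatin-1 doesn't replace glutathione. It covers GPX4 loss by blocking lipid peroxidation, but GCLC nulls also lose GSH's other functions, and in pancreatic cancer lines they can die largely by apoptosis. A few divisions followed by death fits cells diluting out their inherited enzyme and GSH, and 41 clones retaining a potentially functional allele despite 85% editing points to strong selection.

I'd add 3 mM plain reduced GSH (0.92 mg per mL of medium, freshly dissolved, pH checked) plus 100 µM β-mercaptoethanol from the day of editing, replaced every two to three days. Use both, since GSH alone can support a few days of growth yet give almost no colonies. Sort around day three into 50% filtered conditioned medium, maintain the supplements through expansion and freezing, and keep the slow colonies, which are your likeliest nulls. Don't count on N-acetylcysteine, which cannot restore synthesis without GCLC, or glutathione ethyl ester, which may not refill the pool.

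Results vary between labs on both the mode of death and the best rescue, so check before sorting more plates. Confirm that sparse parental cells tolerate the supplements, split an edited pool between ferrostatin alone, the combination and both together, and sequence at days 3, 7 and 14. Follow the frameshift fraction, because total indels can hide a takeover by in-frame alleles. Clone in whichever supplemented medium best preserves frameshifts, judging it finally by null colonies, since intracellular GSH can stay depleted even when it works. If frameshifts persist everywhere, neighbouring cells are probably supporting the nulls, so keep the supplements for cloning and lean on conditioned medium and, if available, 3 to 5% oxygen. A non-targeting plate will show how much of the early death is ordinary cloning loss.

If the supplements aren't enough, introduce a doxycycline-inducible, guide-resistant GCLC cDNA, knock out the endogenous gene with it switched on, and withdraw doxycycline for experiments. After three attempts, I'd start building that now. Use tetracycline-free serum and genotype with intronic primers so the cDNA doesn't confuse the result. For short experiments, the early edited pool may be all you need, with buthionine sulfoximine as an independent check.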